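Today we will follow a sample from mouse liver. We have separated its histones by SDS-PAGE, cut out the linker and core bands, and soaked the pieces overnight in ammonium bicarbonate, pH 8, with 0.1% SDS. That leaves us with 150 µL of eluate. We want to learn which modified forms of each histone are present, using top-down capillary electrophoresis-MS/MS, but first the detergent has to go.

Most of you would reach for acetone. With this eluate, that can leave H1 undetectable and give the surviving histones satellites spaced 98 Da apart, which you might mistake for proteoforms. The satellites probably form because base condenses acetone into reactive products. You cannot count on ice or speed to save you.

So we precipitate with trichloroacetic acid, or TCA. Drip in 50 µL of 100% (w/v) stock, one-third of our volume, to reach about 25%. Invert, give it 30 minutes on ice, and spin at 10,000 × g for 10 minutes at 4 °C. Now that the pellet is acidic, brief acetone washes should be safer. Do two, each with 500 µL of ice-cold acetone and a cold five-minute spin at 16,000 × g. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry. Only then add 50 mM ammonium acetate, pH 9.

The evidence here is limited, so process a five-histone standard too. Against untreated material, it should retain H1 and show no new satellites. Watch H4 as well, since TCA favors H1.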